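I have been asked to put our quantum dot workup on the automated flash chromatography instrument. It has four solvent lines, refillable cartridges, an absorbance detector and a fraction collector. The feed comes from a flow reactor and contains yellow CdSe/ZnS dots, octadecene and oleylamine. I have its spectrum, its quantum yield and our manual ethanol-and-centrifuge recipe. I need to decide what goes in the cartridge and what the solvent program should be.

Dots in this kind of crude stay on hydrophobic beads because their oil wets the surface and keeps them there. Once precipitated, they have little grip of their own. If I simply programmed our manual recipe, ethanol would leave less oil on the beads and send flocs toward the waste. I need two liquid phases during loading, so methanol goes on the first line.

Before touching the instrument, I will shake crude and beads with each candidate solvent under the ultraviolet lamp. I want the glow on the beads, with no drifting flocs or droplets.

My cartridge will hold nonporous octadecyl-silanized glass, about 70–110 μm, since bigger beads carry less. I will send dye through, integrate the detector trace and take the volume at 99.5% as VE.

The program starts with methanol conditioning, followed by crude and methanol together. For a 24 mL cartridge, I will try 2 mL of crude at up to 10 mL/min, letting the band occupy at most three quarters of the bed. Early breakthrough would tell me to revisit wetting and lower the load.

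Next come about 2 VE of methanol and, only afterward, about 0.5 VE of ethanol. Ethanol pulls oil and ligands out more efficiently, so I will trim that segment if dots start leaving. Hexane comes last, and I will pool the tubes that fluoresce.

My recovery is (product absorbance × product volume)/(feed absorbance × feed volume), read at the first exciton and corrected for dilution. My removal is waste residue mass, after overnight drying at 100 °C, over crude mass. I also need quantum yield and ligand levels by gas chromatography.

I am budgeting to lose about a fifth of the dots, though evidence is thin and our setup needs checking. The benefit should be automation, with purity and solvent use resembling one manual spin.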